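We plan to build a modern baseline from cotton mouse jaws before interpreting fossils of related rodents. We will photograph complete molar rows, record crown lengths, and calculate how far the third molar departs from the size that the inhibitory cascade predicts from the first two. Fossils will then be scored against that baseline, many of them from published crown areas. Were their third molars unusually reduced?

Start with how the numbers are made. Each crown supplies a maximum length and width, and their product is its area. Let l2, l3, w2 and w3 be the second and third molars' lengths and widths relative to the first's.

The cascade predicts M3/M1 = 2(M2/M1) − 1, so the departures are:

D(length) = l3 − 2 × l2 + 1

D(area) = l3 × w3 − 2 × l2 × w2 + 1

Because width can change differently from length along the row, these need not share a sign. In cotton mice, their averages do not. The third molar is about a tenth longer than predicted, yet falls somewhat less than a tenth short in area. Against a length baseline, even an ordinary cotton mouse scored by area would tend to look reduced.

Neither measure is known to be better, so calculate both departures on identical jaws and state each direction. The fossil species may or may not reverse, so measure them both ways wherever possible. Build two baselines, and compare each fossil only with the one measured the same way.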